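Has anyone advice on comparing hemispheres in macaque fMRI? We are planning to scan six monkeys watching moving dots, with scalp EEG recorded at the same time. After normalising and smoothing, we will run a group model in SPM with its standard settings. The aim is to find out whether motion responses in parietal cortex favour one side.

Best answer: Cortex can look dark enough during EEG-fMRI to fail SPM's inclusion rule, which demands over 80% of global mean intensity in every volume. The known case is human left parietal cortex, with a Philips Intera 3T, 32-channel BrainAmp and SPM8. For monkeys, take that as grounds for a brain-wide coverage check, since one animal's hole would blank that spot for all six and could mimic asymmetry.

Start by viewing every mask over the anatomy, measuring parietal coverage on each side and matching gaps to dim patches in the mean images.

For missing cortex with usable signal, compute each monkey's smoothed, normalised mean, M, and their average, G. Scale every smoothed volume by that monkey's G / M, excluding near-zero denominators, and rerun both levels. This is practicable, but not established as better than adjusting the mask. Dimness shared by all six survives it, so next try an explicit brain mask with a reduced intensity cutoff, which may let noise in.

Because noise is scaled along with signal, compare temporal signal-to-noise ratio between sides, and test the asymmetry only in cortex adequately measured in both hemispheres.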